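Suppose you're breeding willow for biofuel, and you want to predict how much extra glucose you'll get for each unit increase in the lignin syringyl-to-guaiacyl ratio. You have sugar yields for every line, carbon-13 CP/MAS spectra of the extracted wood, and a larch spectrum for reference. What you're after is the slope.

That slope depends on your horizontal axis. Subtract larch to isolate syringyl, and its own 153 ppm shoulder probably steals some of your signal. The ratios roughly halve, so your slope roughly doubles, while the plot still looks convincing. Instead, fit syringyl at 153 and guaiacyl at 148.5 and 146.5. Establish positions, widths and shapes on one willow, then let only amplitudes change. Divide the syringyl area by both guaiacyl areas together, and regress on that. Laboratories don't all find the same thing, so test a few lines by HSQC.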